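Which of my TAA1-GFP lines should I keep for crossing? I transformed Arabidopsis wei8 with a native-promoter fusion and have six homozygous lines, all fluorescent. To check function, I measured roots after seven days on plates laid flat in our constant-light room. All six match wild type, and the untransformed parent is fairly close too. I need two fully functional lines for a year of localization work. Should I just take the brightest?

Choosing the brightest lines with normal root length is common practice, but here an inactive fusion would pass that test. Untransformed wei8 grows roots of nearly normal length on flat plates in the light, and fluorescence does not establish enzyme activity. You need a defect to rescue before you can choose.

Vertical growth combined with a dark-to-light transfer should provide one. The transfer alone makes wei8 roots measurably shorter, but on upright plates they also become strongly misdirected and their meristems break down.

1. Prepare replicate plates of MS with 1% sucrose and about 1% agar. Sow the transformants in a row on the surface, with wild type and untransformed wei8 on every plate.
2. Leave them at 4°C for three days, then expose them to light for two hours.
3. Set them upright in the dark at about 22°C for three days.
4. Give them four days of continuous light, still upright.
5. Photograph the seedlings in place. Record each root's length and divide the depth of its tip below its base by that length. The closer to one, the straighter the descent.
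6. Examine propidium iodide-stained tips on the confocal, noting meristem size and the share of degenerated meristems.

Rank the lines only if wild type is healthy and wei8 is clearly defective. Degeneration in the parent does not by itself mean that your stock has picked up a tar2 mutation, since wei8 alone can do this. How often it happens is poorly established, with support coming chiefly from one group's images. If your controls barely differ, test them across orientations and light schedules and use the most discriminating combination.

Keep two independent lines that restore length, direction and meristem structure, using brightness only to break ties. Give the orientation and light history in your complementation figure, and remember that it demonstrates function in seedling roots only.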